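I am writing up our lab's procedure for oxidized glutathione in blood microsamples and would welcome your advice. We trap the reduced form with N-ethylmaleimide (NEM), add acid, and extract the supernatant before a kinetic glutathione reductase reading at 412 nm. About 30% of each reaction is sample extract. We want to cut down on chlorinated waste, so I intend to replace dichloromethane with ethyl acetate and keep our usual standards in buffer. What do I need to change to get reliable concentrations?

Make 1-octanol your replacement. Ethyl acetate can wipe out more than four fifths of the cycling rate at your sample loading, probably because so much dissolves in the aqueous layer. Even your present solvent takes about half, and chloroform takes more, so earlier values read against buffer standards may be about twofold low. Octanol is unchlorinated and leaves the rate nearly intact, at about 95%.

Write the procedure as follows:

1. Add five volumes of octanol to the acid supernatant and shake for two minutes.
2. Centrifuge at 10,000 × g for 30 seconds and keep the bottom, aqueous layer.
3. Repeat twice with fresh octanol, then neutralize and assay. Evaporation is unnecessary.
4. Carry standards and blanks through every step, since the acid also inhibits after neutralization.

Matching the standards would not rescue ethyl acetate, because the signal would still be tiny. Evaporating it might help, but that is unproven. The solvent data are sparse in general, so before adopting the procedure, check a processed standard against an equal concentration in plain buffer with your own enzyme.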